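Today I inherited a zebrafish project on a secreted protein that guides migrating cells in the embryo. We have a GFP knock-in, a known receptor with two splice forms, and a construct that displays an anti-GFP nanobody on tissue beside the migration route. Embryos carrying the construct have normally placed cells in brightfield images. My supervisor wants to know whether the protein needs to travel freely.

I cannot answer until I know that the supply fell. Nanobody trapping works for zebrafish FGF8a but can fail for the worm FGF EGL-17, for unknown reasons, so a suitable tag proves little. I will first image GFP on the trapping tissue in embryos with and without the construct, accounting for autofluorescence.

If nothing accumulates, I will establish which receptor splice form binds our protein and express it in nearby tissue that normally collects none, with a separately translated membrane marker. Ligand should appear there only when the receptor is added. I will also inspect that tissue, since an intact receptor could signal or bind other ligands.

Next I will quantify fluorescence within target cell outlines in z-projections and compare matched stages by Mann–Whitney test. I will use only correctly positioned cells, because distance from the source alters uptake.

The worm version, EGL-15(5A) in muscle, misplaces only about half the cells. I cannot assume that fraction for fish, but normal migration could clearly coexist with real depletion.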